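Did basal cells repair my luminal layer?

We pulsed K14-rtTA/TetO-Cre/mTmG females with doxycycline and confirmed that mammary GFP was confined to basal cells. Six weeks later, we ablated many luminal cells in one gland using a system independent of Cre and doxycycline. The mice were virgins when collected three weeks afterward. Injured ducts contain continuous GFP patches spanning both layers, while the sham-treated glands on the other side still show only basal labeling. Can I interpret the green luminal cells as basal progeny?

Yes, that is the reasonable reading.

The time to distrust this driver is when a trace passes through pregnancy. K14-rtTA/TetO-Cre can then label luminal cells without doxycycline, however specific it looked beforehand. Small luminal clones at lactation are therefore treated as probable leak unless they exceed those in never-induced mice at the same stage.

Your animals were still virgins at collection, so that source of label never came into play. You marked basal cells, withdrew the inducer, and later found their heritable mark in the luminal layer of injured glands alone. Basal cells are known to be capable of replacing luminal cells after ablation, and patches spanning both layers fit that behavior.

Go ahead with the usual analysis. Confirm luminal identity with K8 staining in confocal stacks, calculate the GFP-positive fraction of luminal cells in each gland, and compare the injured and sham sides with each mouse as one paired replicate. Describe the result as a basal contribution to repair after ablation, without extending it to undisturbed glands.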